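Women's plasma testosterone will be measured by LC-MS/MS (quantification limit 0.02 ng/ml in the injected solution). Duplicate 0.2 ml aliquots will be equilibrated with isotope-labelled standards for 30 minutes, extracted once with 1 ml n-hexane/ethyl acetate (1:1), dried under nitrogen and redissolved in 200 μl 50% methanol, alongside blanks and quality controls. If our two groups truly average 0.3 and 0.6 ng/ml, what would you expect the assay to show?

I'll start with the volumes. The extract from 0.2 ml of plasma ends up in 200 μl, so there is no concentration or dilution, and full recovery would put 0.3 and 0.6 ng/ml in the vial. Those are 15 and 30 times the quantification limit.

Could a single extraction lose too much? Recovery would have to fall below about 7% to bring the lower group's mean down to the limit. Testosterone partitions well into five volumes of hexane/ethyl acetate, so I'd expect roughly 80% or better, and it redissolves readily in 50% methanol. That leaves about 0.24 and 0.48 ng/ml or more, with the labelled standard correcting for the loss.

I also wonder whether testosterone bound to sex hormone-binding globulin could escape extraction while the added standard is recovered, biasing results low. That would require binding to survive both the incubation and the solvent. But bound testosterone exchanges over seconds to minutes, so 30 minutes is ample, and the solvent disrupts binding anyway. Any remaining bias should be small.

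I'd expect the assay to report total testosterone close to 0.3 and 0.6 ng/ml, preserving the twofold difference. Duplicates should agree within roughly 5–10%, with variation between women contributing more spread than the measurement does.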